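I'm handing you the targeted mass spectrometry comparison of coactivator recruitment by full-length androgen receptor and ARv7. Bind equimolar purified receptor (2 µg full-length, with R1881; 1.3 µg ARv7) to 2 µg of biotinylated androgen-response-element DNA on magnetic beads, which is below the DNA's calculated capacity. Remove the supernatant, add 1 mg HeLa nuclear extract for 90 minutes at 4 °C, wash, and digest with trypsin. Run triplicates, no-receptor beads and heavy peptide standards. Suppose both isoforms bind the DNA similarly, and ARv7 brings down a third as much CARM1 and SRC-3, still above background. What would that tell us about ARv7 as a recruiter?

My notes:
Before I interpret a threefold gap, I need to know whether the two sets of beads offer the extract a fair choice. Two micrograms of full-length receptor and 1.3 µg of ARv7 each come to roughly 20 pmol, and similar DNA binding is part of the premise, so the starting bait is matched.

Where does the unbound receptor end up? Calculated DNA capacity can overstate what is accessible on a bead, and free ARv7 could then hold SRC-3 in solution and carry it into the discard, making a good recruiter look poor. Removing the supernatant clears what is free at the start, but does the rest stay bound for 90 minutes in extract? Nothing here guarantees that. I therefore can't assume that more receptor always brings down more coactivator, or that one input suits both isoforms.

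That is as far as reasoning takes me, and for what actually happens I have only limited experimental evidence to go on. Coactivator recovery by ARv7 can peak at around a quarter of a microgram at this scale and fall by 1 µg, despite spare DNA and pre-binding, while full-length receptor still does well at 2 µg. Whether released receptor, crowding or aggregation is responsible hasn't been established.

I would conclude that ARv7 recruits both proteins, but I wouldn't call it weaker, since it may simply be overloaded. Before the mass spectrometry, I'll titrate each isoform from 0.06 to 4 µg through the full assay, blotting for a known coactivator and retained receptor. Then I'll run the triplicates with each at the lowest input that gives nearly its best recovery.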